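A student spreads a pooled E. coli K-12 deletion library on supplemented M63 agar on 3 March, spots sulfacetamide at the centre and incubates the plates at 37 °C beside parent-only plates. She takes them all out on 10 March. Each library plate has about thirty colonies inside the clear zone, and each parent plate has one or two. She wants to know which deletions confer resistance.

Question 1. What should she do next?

She should pick and sequence the colonies now, calling genes found in at least two separate colonies.

Question 2. When would scoring be premature?

It would be premature at 48 hours. Sulfonamide-resistant mutants can remain partly inhibited inside the zone and need about a week to become visible, so an early reading misses them.

Question 3. Does that concern apply to her plates?

No. From 3 to 10 March is seven days, and her equally old controls show little background. She can score as planned and then retest her candidates.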